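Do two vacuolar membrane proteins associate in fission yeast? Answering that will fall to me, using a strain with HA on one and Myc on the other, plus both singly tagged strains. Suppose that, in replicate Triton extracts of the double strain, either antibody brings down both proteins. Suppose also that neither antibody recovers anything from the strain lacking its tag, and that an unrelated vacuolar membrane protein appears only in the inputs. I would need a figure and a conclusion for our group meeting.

I should think about whether the standard reading could mislead me. Requiring each protein to bring down the other causes trouble when a real partnership shows up from only one side. That is common among subunits of the ER membrane protein complex in insect-stage *Trypanosoma brucei*, though the picture varies among laboratories. In such a case, known subunits need checking, and electrophoresis of intact complexes helps keep true members from being rejected.

Here, either antibody would recover both proteins. There would be no negative result to explain and no partner at risk of rejection. That holds regardless of what causes the trypanosome failures, so I can work through the blots normally.

First, I'll place the input lanes at the left of each panel, showing that the proteins were present in the appropriate extracts. I'll state what fraction of each sample was loaded so that nobody mistakes band intensity for percentage recovery.

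Second, I'll show the anti-HA eluate probed for HA, which documents capture, and for Myc, which documents recovery of the partner.

Third, I'll lay out the anti-Myc eluate in the same order, with the captured protein above its partner. The two panels together carry the main claim.

Fourth, I'll put the matching singly tagged control beside each eluate. Those empty lanes show that the partner doesn't simply bind the beads or the wrong antibody.

Fifth, I'll add the blot for the unrelated vacuolar protein. Its absence from the eluates argues against wholesale capture of membrane material.

Finally, I'll write a legend giving the detergent and the number of replicates. I'll describe a specific association, which is what co-precipitation measures and what I was asked about. With those results I would schedule no further experiment, and I'd tell the group that the two proteins associate.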